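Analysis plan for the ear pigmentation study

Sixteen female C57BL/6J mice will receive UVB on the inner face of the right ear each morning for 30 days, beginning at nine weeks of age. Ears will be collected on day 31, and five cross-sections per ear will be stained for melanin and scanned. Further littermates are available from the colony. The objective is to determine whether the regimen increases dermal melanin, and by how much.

Each face, and both combined, will be compared with sham-irradiated littermates processed in parallel. The outer face cannot serve as the baseline, because shaded dermis can lose melanin and thereby inflate the apparent response.

Dermal melanin area per millimeter of ear will be averaged by animal. We will estimate E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals, where E and S denote exposed and shaded means and zero marks their sham counterparts. A net gain will require an increased total. Because only one laboratory has described the loss, S/S0 will be examined first.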